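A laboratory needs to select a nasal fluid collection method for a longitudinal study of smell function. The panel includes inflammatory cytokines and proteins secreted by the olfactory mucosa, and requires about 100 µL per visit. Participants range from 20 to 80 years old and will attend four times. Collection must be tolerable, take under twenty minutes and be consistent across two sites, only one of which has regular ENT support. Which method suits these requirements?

The best fit is a small head-down saline lavage, provided your cytokines remain detectable and participants can hold the position. It takes minutes, needs no endoscopy and should comfortably yield 100 µL. Although dilute, it tends to be richer per unit protein in the olfactory gland marker LCN15 than cleft sponge fluid, probably because saline pools in the cleft while sponges collect mostly respiratory mucus.

After smell testing, have the participant kneel with their forehead on the floor. Instill 1 mL of 37°C saline into one nostril, wait one minute, then help them stand and catch the drainage. An upright or large-volume rinse may not be equivalent. Snap-freeze single-use aliquots, store at -80°C, and express results per total protein to cancel dilution. Screen for neck, knee or balance problems and severe septal deviation, record visible blood, and postpone visits for two to four weeks after a cold.

The advantage is uncertain for other proteins, so before enrollment have both sites sample about ten volunteers across the age range on separate days. At the ENT site, add a cleft sponge in the opposite nostril. Compare yield, discomfort, cytokine detection and spike recovery, and olfactory protein enrichment over a turbinate sample. Because LCN15 can decline with age, it should check operator agreement rather than exclude samples. Assay all four visits from each participant on one plate in one laboratory.

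If cytokines are too dilute, add synthetic absorptive strips on the inferior turbinate before lavage at both sites. Strips are gentle and reproducible for cytokines, but represent olfactory secretions poorly.

If many participants cannot hold the position, use endoscopic cleft sponges throughout, with a trained nurse or visiting ENT operator at the second site. Screen for anticoagulant use, then place one 3 by 15 mm PVA sponge with a retrieval thread per side for five minutes. Keep any decongestant or anesthetic dose identical and check for assay interference. Weigh before and after, centrifuge cold and pool the sides. Two sponges will not always yield 100 µL, so elute in a fixed 150 µL of buffer and correct using the collected weight.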